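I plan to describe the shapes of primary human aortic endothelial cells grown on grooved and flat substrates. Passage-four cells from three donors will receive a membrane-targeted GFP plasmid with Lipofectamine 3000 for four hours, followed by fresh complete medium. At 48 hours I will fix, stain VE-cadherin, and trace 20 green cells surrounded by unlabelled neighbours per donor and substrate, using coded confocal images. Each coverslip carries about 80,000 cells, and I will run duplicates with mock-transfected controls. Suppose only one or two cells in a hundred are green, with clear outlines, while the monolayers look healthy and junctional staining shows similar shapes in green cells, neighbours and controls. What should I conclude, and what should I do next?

One or two percent sounds poor, but on 80,000 cells it gives me 800 to 1,600 green cells per coverslip. If each has about six neighbours and labelling is roughly random, around nine in ten will be surrounded by unlabelled cells. Even if clustering, recent divisions and coverslip edges cost me three quarters of those, I would have about 200 candidates when I need 20, before touching the duplicate. Sparse labelling also helps me, because each green outline belongs unambiguously to one cell.

My more serious concern is that the few cells taking up plasmid could be unusual. Lipofection tends to favour dividing cells, and abundant membrane GFP might alter spreading. However, VE-cadherin outlines cells independently of GFP, and it shows green cells resembling their neighbours. Damage to the whole culture could make both groups equally abnormal, but the monolayers look healthy and the mock controls agree. Those controls also received lipid, so I cannot exclude a subtle reagent effect, though I see little reason to expect one large enough to distort my comparison of substrates.

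Twenty cells will give only a modest description of each group. If aspect ratio varies by about 30% between cells, each mean will have a standard error near 7%, which should reveal marked elongation on grooves but could miss a slight change. How far I can generalize depends on my three donors, and brighter or more numerous green cells would not change that. Pushing up the lipid or DNA dose would risk injuring the monolayers and use up early-passage cells for no gain.

I conclude that the labelling is sufficient and that the green cells are reasonably representative in shape. I will keep the transfection as it is, trace the planned 20 cells per donor and substrate from coded images, and compare grooved with flat surfaces within each donor.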